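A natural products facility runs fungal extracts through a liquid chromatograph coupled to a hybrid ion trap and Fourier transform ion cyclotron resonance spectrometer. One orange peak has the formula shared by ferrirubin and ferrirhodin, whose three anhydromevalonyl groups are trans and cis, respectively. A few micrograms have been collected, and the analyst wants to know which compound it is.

Isomers share a mass, so distinguishing their spectra requires different fragmentation pathways. These iron complexes fragment similarly, whereas their free ligands diverge. Therefore, remove the iron with 8-hydroxyquinoline, reinject, and fragment [M+H]⁺ at m/z 958.473.

The trans ligand expels internal hydroxyornithine while retaining every acyl group, so expect a strong peak at 958.473 − 130.074 = 828.399. The cis ligand mainly sheds acyl groups, giving 958.473 − 112.052n, where n runs from one to three. Its minor additional water loss gives 828.410, so assigning trans requires checking that peak's strength and accurate mass.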